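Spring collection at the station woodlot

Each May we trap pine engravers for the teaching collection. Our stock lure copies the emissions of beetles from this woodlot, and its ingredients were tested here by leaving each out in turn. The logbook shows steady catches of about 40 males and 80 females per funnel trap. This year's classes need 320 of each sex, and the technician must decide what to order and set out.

The stock lure was derived from, and tested on, the very population we collect. Reformulation pays when a recipe differs from local production. Eastern spruce beetles are an example, as MCOL, seudenol and spruce terpenes without frontalin can draw several times the catch of the standard Atlantic lure. In such cases, build blends from local emissions and try dropping the classic ingredient. Our lure has already passed those checks, so follow the normal routine.

1. Reorder the stock lure, because nothing in its origin or the logbook suggests a mismatch.
2. Calculate trap numbers from males, because the scarcer sex limits the collection. This gives 320 / 40 = 8 traps.
3. Add two spares, because cups spill and flights vary between years.
4. Space traps at least 15 m apart to reduce interference between them.
5. Empty the cups weekly and replace lures on schedule, so that specimens stay sound and release stays steady.
6. Sort by species and sex and log predators, because even a well-matched bait attracts other insects.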